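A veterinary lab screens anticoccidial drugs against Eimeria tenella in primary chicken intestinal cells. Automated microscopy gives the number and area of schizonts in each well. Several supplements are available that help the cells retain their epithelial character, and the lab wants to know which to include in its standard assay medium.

A schizont count reflects how many host cells remain, how many are invaded and how many parasites survive. Area reflects subsequent growth. Epithelial markers measure none of these directly, so the medium must be judged on parasite readouts.

Let Y(0) be the chosen readout in base medium, and Y(A) and Y(B) its values with single supplements. Then Y(AB) = Y(A) + Y(B) − Y(0) + I, where I is their interaction. Single-supplement wells contain no information about I, which can be negative enough to cancel both gains.

It follows that the lab should test supplements singly, measure any proposed mixture directly, and keep it only if Y(AB) exceeds both Y(0) and the better of Y(A) and Y(B). Each comparison needs matched cells and parasites, host nuclear counts, separate scoring of number and area, and at least three independent runs.

The warning comes from P. falciparum, whose schizonts fare poorly in a five-compound hepatocyte maintenance cocktail containing three individually helpful ingredients. That evidence is limited, and only this comparison can show whether Eimeria behaves similarly.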